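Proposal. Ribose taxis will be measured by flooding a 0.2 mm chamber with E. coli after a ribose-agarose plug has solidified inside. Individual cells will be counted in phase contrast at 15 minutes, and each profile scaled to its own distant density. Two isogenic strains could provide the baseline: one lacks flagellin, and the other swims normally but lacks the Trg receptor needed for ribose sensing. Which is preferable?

Review. Many readers would ask whether the cultures are equally dense, but scaling each profile to its distant value takes care of that. My concern is the order of assembly, in which a solid comes first and the things to be counted are washed in around it. The wash probably bypasses a thin sheath of liquid on the solid. Active movers soon invade that sheath, whereas drifting objects remain outside for a long time.

Crossing time is roughly the width squared divided by twice the diffusion coefficient. Taking 50 µm purely for illustration, that means seconds for the receptor mutant and close to two hours for the flagellin mutant. At 15 minutes, comparison with the latter would count the mere ability to reach the gel as attraction to ribose. A modest response could look spectacular, with no upper limit as the reference count falls towards zero.

Take the swimming receptor mutant. Non-swimmers are liable to give a nearly cell-free border and then a plateau, so they cannot define the baseline near the source. The receptor mutant can enter that border and also controls for ribose metabolism. Add the parent with buffer-only plugs, and image all conditions at 15 minutes, on opposite sides of about four plugs each. Count in 10 µm bands outward from the gel itself, and report enrichment over those two swimming references.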